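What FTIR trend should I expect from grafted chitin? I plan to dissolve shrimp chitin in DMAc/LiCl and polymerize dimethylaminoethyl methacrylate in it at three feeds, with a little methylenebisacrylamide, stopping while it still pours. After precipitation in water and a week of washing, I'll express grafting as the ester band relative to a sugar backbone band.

Best answer: Your method assigns a whole band to a single kind of material. Such readings run high when something else contributes, especially if the intended contribution is small. For example, the absorbance that Prussian Blue nanoparticles lose on moving from water to buffer overstates their breakdown, because a reversible pH effect is counted too.

Your extra contributor would be polymer crosslinked to itself, which absorbs like grafts and won't wash away. I'd expect the ratio to climb with feed, possibly with little change in attachment.

In the equivalent cellulose reaction, microgel can account for most of the apparent grafting, inflating the ratio by an order of magnitude. Those particles are around 30 µm, coarse enough to remove before adding water. For chitin this is only a suspicion, so inspect a drop by dark-field microscopy and split a batch. Precipitate half directly. Dilute the rest fivefold with DMAc/LiCl, centrifuge at about 1,450 × g for 10 minutes, filter at 10–16 µm, and confirm that it is clear before precipitating. If gel matters, this half should give a lower ratio, and the washed pellet should show ester without chitin. In that case, take your trend from separated samples only.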